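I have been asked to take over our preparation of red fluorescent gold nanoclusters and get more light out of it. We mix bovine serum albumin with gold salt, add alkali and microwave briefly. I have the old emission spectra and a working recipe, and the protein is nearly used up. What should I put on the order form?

My instinct is defatted albumin, since it sounds cleanest, but bound fatty acids modestly raise the quantum yield. Purity matters most, so for use straight from the bottle I want ≥98% BSA that has not been defatted.

For maximum brightness, I will instead give ≥98% defatted BSA six palmitic acid molecules per protein, before or immediately after synthesis. That means 62 µL of a 15 mg/mL ethanol stock per 40 mg, and should gain about a quarter. The evidence is narrow, so I will check against a portion given only ethanol.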